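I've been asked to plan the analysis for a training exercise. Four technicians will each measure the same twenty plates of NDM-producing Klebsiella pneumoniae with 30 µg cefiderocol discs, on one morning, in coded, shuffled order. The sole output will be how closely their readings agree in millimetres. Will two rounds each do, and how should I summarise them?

They might remember their earlier answers, but coding and shuffling should limit that.

This pairing of drug and organism makes me pause, because an indirect test can misclassify samples that crowd around a cutoff. These discs can suggest resistance falsely, even below the area of technical uncertainty, probably through borderline MICs and effects of disc brand and agar. For a patient report, I would need iron-depleted microdilution.

But the harm arises when a diameter is turned into a category, and here none will be. A misleadingly small zone is the same size for all four readers, so it can't change whether they agree.

I'll use the plates as planned, with no MICs. Two rounds give 160 readings, from which I'll report each person's repeatability and mean difference from the group, both in millimetres.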